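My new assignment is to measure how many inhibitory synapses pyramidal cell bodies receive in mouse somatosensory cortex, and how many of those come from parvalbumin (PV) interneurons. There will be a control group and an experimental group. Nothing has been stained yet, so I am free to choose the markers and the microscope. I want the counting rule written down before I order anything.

My default would be to count presynaptic boutons with gephyrin opposite them. That would undercount, because about a fifth to a third of inhibitory synapses on these somata have no detectable gephyrin, and PV synapses are affected too. In confocal images with a genetically encoded probe, around 60% of touching PV boutons can be negative. I can't treat all of those as missed synapses, since some may belong to neighbouring cells. So contact alone won't serve either.

I'll define the synapse first and look at gephyrin last. With array tomography on serial 70 nm sections, I'll require GAD, VGAT and synapsin together on two or more consecutive sections, and adjacent GABA-A receptor α1 on one or more. PV and gephyrin get their own columns. I'll miss synapses without detectable α1, and the rule is backed by use rather than by direct comparison with others. Electron microscopy would also serve, with synaptic ultrastructure and GABA label on at least two consecutive sections, but it is much more work.

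Not every lab sees the same thing, so I need to know how our tissue behaves. I'll take about three mice per group and, blind to gephyrin, mark about 100 PV/VGAT contacts in each with α1 facing the soma. Then I'll score gephyrin through every plane with our usual method. Nearby dendrites will control for staining, and shifted channels will give me chance overlap.

If nearly all are positive in both groups, well above chance, gephyrin is acceptable for the PV counts. If not, and the negatives are synapses at high resolution, I have shown undercounting, though not the reason for it. Should I then be limited to confocal imaging, I'll try a cell fill, PV, VGAT and α1, treating that as unproven until I validate it at higher resolution.

I'm ordering the full panel, and the counting rule will not require gephyrin.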